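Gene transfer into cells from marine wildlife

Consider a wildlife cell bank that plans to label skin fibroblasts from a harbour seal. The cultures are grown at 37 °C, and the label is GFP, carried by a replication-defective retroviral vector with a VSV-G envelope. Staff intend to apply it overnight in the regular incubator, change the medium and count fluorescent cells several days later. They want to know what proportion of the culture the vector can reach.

An overnight infection in the regular incubator can understate a vector's ability when that incubator is cool. The established example is the loggerhead sea turtle, whose skin fibroblasts are cultured at 26 °C but accept this kind of vector much more readily at 37 °C. Those cells are warmed for the 12–20 hours of infection and cooled again afterwards.

A seal, however, is a mammal, and these cultures are at 37 °C already. That temperature suits both entry of the vector and the enzymes that it carries. A marine origin creates no mismatch between growth and infection, so a temperature series would consume cells to no purpose, and further heating would only invite stress.

The bank's plan is sound. Staff should plate the fibroblasts sparsely enough to keep them dividing, add the vector at biosafety level 2 and leave some wells untreated to define background fluorescence. They should replace the medium next morning, maintain 37 °C throughout, and report GFP-positive cells as a percentage of live cells at the dose used.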